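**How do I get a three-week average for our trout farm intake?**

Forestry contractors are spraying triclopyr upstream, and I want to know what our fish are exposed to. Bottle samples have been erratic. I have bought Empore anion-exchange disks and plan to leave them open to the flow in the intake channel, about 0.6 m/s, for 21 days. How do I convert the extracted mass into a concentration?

You may have no workable disks to extract. Unprotected ones can start breaking down physically after a week or so in that sort of flow, and cleaning up the extract won't rescue them. The timing rests on narrow evidence and the cause is unknown, so hang some spares in your channel if you want to check. Otherwise, use them bare only for yes-or-no answers over one to four days.

For an average, put a 0.2 µm polyethersulfone membrane over each disk. Calibrate that setup at a known triclopyr concentration, matching your flow and temperature, and pull samplers at intervals. Fit M(t) = M∞(1 − exp(−kt)), where M∞ is the equilibrium mass and k is a rate constant. Take the slope of mass against time up to ln(2)/k and divide it by the mean water concentration to get the sampling rate, Rs. Your field average is then M/(Rs × t).

Even behind a membrane, some herbicides get halfway to equilibrium in six days. Cover your three weeks with consecutive deployments, each within triclopyr's linear period, or you risk underestimating exposure.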